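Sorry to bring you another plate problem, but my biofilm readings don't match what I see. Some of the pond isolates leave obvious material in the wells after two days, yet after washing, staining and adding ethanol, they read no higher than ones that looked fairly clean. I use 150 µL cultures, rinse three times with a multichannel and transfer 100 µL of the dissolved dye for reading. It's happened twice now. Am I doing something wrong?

Probably not. Most likely, the material you see is loosely attached and leaves with the rinses. Pond isolates often form floating films, settled clumps or slime that look impressive but barely grip plastic, while a nearly invisible attached layer can stain well. The other main possibility is that the material stays but ethanol doesn't release all its dye.

You can tell these apart on one plate by photographing the wells before washing, after staining and rinsing, and after removing the ethanol. If the material is gone before the ethanol goes in, it's being washed out. If purple rings or patches remain at the end, extraction is the problem.

For washing losses, pipette slowly against the wall with the tips clear of the bottom, and compare your usual three rinses with two gentle ones on duplicate wells. If sheets still peel off, dry the plate at 60°C for 30 to 60 minutes after the first gentle rinse, then stain. Don't dry it before any rinsing, because that fixes settled cells and makes them count as biofilm.

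For poor extraction, switch to 30% acetic acid, leave it for 15 minutes and mix before transferring. Check your volumes too, since a 150 µL culture leaves its ring at or just above the 150 µL line. Use about 175 µL of 0.1% crystal violet and 200 µL of solvent so that both reach it. Transferring 100 µL is fine. Include stained medium-only blanks, and if all the eluates are dark purple, dilute them fivefold in case the reader is at its limit.

If the material comes away even with gentle handling, that's a real result: those isolates aggregate or form pellicles but attach weakly to this plastic. Score that separately from photographs or standing glass tubes. It's also worth staining a plate at 24 hours, since some isolates attach early and are already detaching by day two.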